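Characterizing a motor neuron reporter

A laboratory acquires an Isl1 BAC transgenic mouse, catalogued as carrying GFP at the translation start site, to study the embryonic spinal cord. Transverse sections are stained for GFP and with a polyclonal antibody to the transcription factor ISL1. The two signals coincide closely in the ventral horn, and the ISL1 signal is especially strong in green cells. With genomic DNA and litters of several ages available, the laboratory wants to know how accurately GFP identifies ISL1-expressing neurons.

Before counting anything, establish whether the ISL1 antibody binds the reporter protein. Whatever the catalogue says, native codons may remain in frame with GFP. An antibody that recognizes the resulting fusion gives nearly complete overlap even in a line with ectopic expression. The frequency of such fusions is unknown, so each line needs checking.

Begin with single optical sections from transgenic and nontransgenic littermates. Native ISL1 is nuclear, so antibody signal that follows GFP through cytoplasm and axons points to the reporter. Take additional images at higher gain. Genuine nuclear staining may be much fainter, and scoring only bright cells exaggerates how much of the population GFP captures.

Next, amplify and sequence the genomic junction between the 5′ untranslated region and GFP. Translate it and look for residues shared with the immunogen. If the reporter has no such epitopes and staining looks normal, ordinary double labeling is valid.

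If a fusion is present, transfect it into ISL1-negative cells and stain them. Run plain GFP as a bleed-through control and a sample without anti-GFP as a control for secondary antibody cross-reaction. Signal that follows the fusion demonstrates recognition and disqualifies the tissue overlap as evidence.

The line may still be useful, but it needs an independent marker, M, such as the motor neuron protein HB9. Stain nontransgenic embryos for M and ISL1, and transgenic embryos of the same age for M and GFP. With X standing for ISL1 or GFP and N for cell count, calculate:

Composition = N(X+ and M+) / N(X+)

Coverage = N(X+ and M+) / N(M+)

Compare both values between genotypes, including stages when some limb-level motor neurons turn ISL1 off. A faithful reporter should track that change. Agreement applies to populations only. Confirmation cell by cell requires an antibody or RNA probe whose target is absent from the transgene's product.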